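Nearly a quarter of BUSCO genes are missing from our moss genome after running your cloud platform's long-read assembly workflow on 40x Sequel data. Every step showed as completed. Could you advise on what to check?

My first suspect is insufficient polishing, assuming these are CLR reads. Leftover indels cause frameshifts that hide genes from BUSCO, even when every step completes. Check whether the workflow ran Arrow, which needs the original subread BAM files. If not, run one or two rounds, followed by short-read polishing if you have Illumina data. HiFi reads normally don't need this.

Before spending compute, check the BUSCO lineage. The embryophyta set is weighted towards flowering plants, and even good moss genomes lack some of its genes. Rerun a current BUSCO version with viridiplantae, alongside Physcomitrium patens as a benchmark.

Sequence could also really be absent. Moss samples often carry bacteria, fungi and algae, so the moss itself may have far less than 40x. Use BlobToolKit to check the total length and depth of the moss contigs. Below about 25 to 30x, you probably need more reads, ideally from axenic tissue. Also run BUSCO on the assembly before any purging, and skip that step if it loses genes, since haploid gametophytes rarely need it.

If depth is adequate but the assembly is undersized and mostly in contigs under 50 kb, check whether the workflow replaced Canu's own correction with a separate tool such as CONSENT. With CLR reads, that pairing can fragment the assembly and lose sequence, so rerun Canu from raw reads before tuning anything.

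To distinguish errors from absence, align the missing BUSCO proteins to the assembly with miniprot. Frameshifted hits point to polishing. If genes are absent from the contigs but present in the reads, reassemble the raw reads with Flye or Canu, checking the genome size setting and read length cutoff.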